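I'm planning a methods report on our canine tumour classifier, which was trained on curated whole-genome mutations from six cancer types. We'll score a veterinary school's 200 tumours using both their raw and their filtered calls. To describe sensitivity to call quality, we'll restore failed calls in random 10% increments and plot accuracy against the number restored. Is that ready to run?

Adding errors back at random measures their quantity while keeping their mixture fixed. That is informative if all errors are about equally harmful. But a fault that recurs across samples can matter far more than scattered ones, probably because it steers each prediction the same way.

Each of your increments would contain a little of any recurring false substitution, along with everything else. Accuracy could decline steadily, and you would conclude that the model needs uniformly clean calls, when it might tolerate nearly every kind but one.

In human whole genomes, removing one false substitution found in guanine repeats can close roughly four-fifths of the gap, with all other failed calls still present. The evidence is limited even there, so for dogs treat this as a suspicion and add a test.

Tabulate the 96 trinucleotide classes for failed, passing and training calls, matched by cancer type. Take the classes in excess across unrelated cancers and inspect their surroundings for single-base repeats. Delete each candidate separately from the raw calls and rescore with the model unchanged. Divide the accuracy gained by the gap between raw and filtered accuracy. In held-out dogs, a dominant artefact should recover much more than deleting equally many other failed calls. If none stands out, try cumulative removal.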